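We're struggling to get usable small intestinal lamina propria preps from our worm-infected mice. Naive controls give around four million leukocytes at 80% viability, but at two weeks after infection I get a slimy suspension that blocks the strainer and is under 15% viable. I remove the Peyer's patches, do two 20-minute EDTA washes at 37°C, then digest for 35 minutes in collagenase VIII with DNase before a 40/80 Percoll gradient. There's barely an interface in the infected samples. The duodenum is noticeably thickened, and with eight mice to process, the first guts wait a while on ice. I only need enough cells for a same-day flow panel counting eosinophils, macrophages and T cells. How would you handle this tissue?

I'd process fewer mice at once, remove more mucus and digest more gently. Two weeks after infection is notoriously difficult, and waiting probably compounds the damage from warm washes and digestion.

- Cull two mice at a time and start immediately. Remove all fat, open the gut, gently wipe off mucus and worms, and shake in cold calcium- and magnesium-free HBSS until it rinses clear.
- Try three 10-minute washes in warm 2 mM EDTA, shaking and replacing the buffer each time. If slime persists, add 1 mM DTT to the first.
- Rinse out the EDTA, mince, and start with 0.5 mg/ml collagenase VIII and 50 µg/ml DNase in RPMI with 10% serum. Check at 15 minutes and quench with cold medium, even if fragments remain.
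- Filter through 100 then 40 µm strainers and skip the gradient. If debris is unmanageable, pellet through 30% Percoll.
- Stain with CD45 and a viability dye, add counting beads and report cells per centimetre. Keep the scatter gate wide for eosinophils, and treat controls identically.

Pilot this on one infected gut, comparing 15 and 30 minutes of digestion on matched pieces. If only the longer digest dies, blame the enzyme exposure. If both do, shorten the washes. Should the duodenum remain unusable, count Siglec-F, F4/80 and CD3 staining on frozen Swiss rolls.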